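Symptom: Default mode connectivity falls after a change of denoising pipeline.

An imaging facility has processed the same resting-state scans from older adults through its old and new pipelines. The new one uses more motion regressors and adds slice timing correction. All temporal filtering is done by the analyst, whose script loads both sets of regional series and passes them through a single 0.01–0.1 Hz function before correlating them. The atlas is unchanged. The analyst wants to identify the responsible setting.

Diagnosis: When series arrive already filtered by someone else, a step named on the label may have been skipped. ABIDE's NIAK output is an example, since its two filter variants are the same while the other pipelines' variants differ. That situation calls for comparing variants and spectra, then remeasuring the gap with filtering matched. In this case, one function in the analyst's own script filters both sets, so they are already matched. Investigate the documented changes directly.

Action: Convert correlations with z = arctanh(r), average the default mode edges, and record each participant's new-minus-old difference. Have the new pipeline rerun with the old motion regressors and everything else fixed. Then restore the new regressors and turn off slice timing correction. The amount by which each rerun closes the gap estimates that setting's contribution. If the contributions do not add up, revert both together to check for an interaction.

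Interpretation: Also calculate mean within-network minus mean between-network correlation for each run. Lower connectivity with preserved contrast can reflect the removal of widespread noise, so the drop need not be a fault.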